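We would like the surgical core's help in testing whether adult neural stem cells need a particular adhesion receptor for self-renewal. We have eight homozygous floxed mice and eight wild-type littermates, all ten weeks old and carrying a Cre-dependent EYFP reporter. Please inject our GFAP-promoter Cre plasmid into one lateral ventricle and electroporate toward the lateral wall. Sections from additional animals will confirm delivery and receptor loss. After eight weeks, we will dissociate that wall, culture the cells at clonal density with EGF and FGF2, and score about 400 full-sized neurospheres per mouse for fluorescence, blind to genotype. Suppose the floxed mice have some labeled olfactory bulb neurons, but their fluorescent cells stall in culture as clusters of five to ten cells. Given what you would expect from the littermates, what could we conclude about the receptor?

Stalled clusters would implicate the receptor only if comparable cells that retain it grow into full spheres, so a great deal rests on your littermates. They receive the same surgery, Cre and reporter, which accounts for injury and Cre toxicity in the comparison. Your sections will check delivery and receptor loss, and plasmid dilution is harmless because recombination is permanent. None of that establishes that the labeled cells can form spheres.

Which cells will you label? Electroporation from the ventricle reaches a limited patch of cells touching the fluid. Many are ependymal cells, which can express a GFAP-promoter construct, and the stem cells among them are mostly quiescent. Neither readily makes large spheres in EGF and FGF2. Spheres come mainly from activated stem cells and transit-amplifying progenitors, drawn here from the whole dissected wall. Some labeled stem cells will activate over eight weeks, but many of their descendants will already have left for the bulb.

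I would therefore expect very few fluorescent spheres from the littermates, possibly none, although I cannot give you a reliable frequency. If one sphere founder in a thousand were labeled, all 3,200 control spheres would include only about three fluorescent ones. Wild-type fluorescent cells might also stall at five to ten cells, and scoring only full-sized spheres would leave that unrecorded. Ordinary behavior of the targeted population would then look like a mutant defect.

The labeled bulb neurons show that some recombined cells produced neurons at some point. A stem cell can do that while either renewing or exhausting itself, so they do not settle the matter.

On that result alone, you could conclude nothing firm about the receptor's role in self-renewal. Before we operate on the sixteen mice, let us take a few wild-type reporter animals through the full eight weeks and count both stalled clusters and full spheres per fluorescent cell plated. We should commit your cohort only if those cells reliably make spheres that can be passaged.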